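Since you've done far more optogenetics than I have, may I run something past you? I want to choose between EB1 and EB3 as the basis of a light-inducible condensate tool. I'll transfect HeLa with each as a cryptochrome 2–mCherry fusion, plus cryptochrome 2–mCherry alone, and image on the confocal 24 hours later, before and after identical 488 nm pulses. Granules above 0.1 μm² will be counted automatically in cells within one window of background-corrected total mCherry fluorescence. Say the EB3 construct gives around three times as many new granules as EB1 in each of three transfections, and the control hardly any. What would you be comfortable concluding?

Blue light makes cryptochrome 2 self-associate, but on its own it often forms few visible clusters. A partner that adds contacts of its own, as the dimeric EB proteins can, helps those small oligomers grow into granules. That depends strongly on concentration and light dose, and you've matched both as far as fluorescence and identical pulses allow. Counting before and after removes pre-existing puncta, and the nearly blank control says that the EB portion is contributing.

I do wonder about clipped protein, since mCherry can keep glowing after it's cut from a fusion. To explain your result, though, the EB1 fusion would have to be cleaved substantially more than the EB3 one. These are close relatives with the same tags in the same cells, and nothing you describe points that way. Even if stability did contribute, it's part of how well a construct works as a tool, and you'd still pick the one that gives more granules at a given expression level. It would only become important if you wanted to measure the intrinsic tendency of each protein to condense.

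So with that difference in all three transfections, I'd be comfortable saying that both fusions support light-induced granule formation, and that the EB3 fusion gives about three times as many in HeLa at matched fluorescence under your illumination. I'd build the tool on EB3.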